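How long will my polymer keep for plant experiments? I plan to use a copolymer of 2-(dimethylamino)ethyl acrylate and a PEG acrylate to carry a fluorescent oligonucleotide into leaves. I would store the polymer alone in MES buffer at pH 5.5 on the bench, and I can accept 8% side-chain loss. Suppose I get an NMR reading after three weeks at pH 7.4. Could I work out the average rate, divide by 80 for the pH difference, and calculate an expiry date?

Both steps would make your expiry date too late, and dividing by 80 is the bigger problem. In the 30% hydroxyethyl acrylate copolymer, the entire drop from pH 7.4 to 5 slows hydrolysis only around tenfold, against a predicted 250-fold. Loss also tails off after a quick start, so a three-week average underestimates what happens first. Plan for both with your polymer, and measure its own rate.

Put it in your pH 5.5 MES at bench temperature. Follow the released dimethylaminoethanol fraction x by proton NMR, starting immediately and sampling closely over the first day. The initial slope of −ln(1 − x) against time is k1. Your conservative limit is −ln(0.92)/k1, or 0.083/k1.

Small early losses are hard to quantify, so age one sample for that full period, checking pH and NMR before and after. Redo it with more concentrated buffer if the pH wanders. You need about two percentage points of margin for NMR error, so keep that expiry if loss is under 6%, and bring it forward if not.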